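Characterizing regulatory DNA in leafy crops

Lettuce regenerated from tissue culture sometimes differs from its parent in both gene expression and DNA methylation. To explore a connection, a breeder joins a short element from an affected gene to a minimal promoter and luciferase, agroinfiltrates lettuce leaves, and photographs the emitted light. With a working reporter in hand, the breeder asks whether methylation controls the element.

The test should include methylation removal. A leaf may methylate incoming DNA itself, making a targeted methyltransferase appear ineffective on a responsive element. Direct dCas9-TET1 to central and terminal sites separately. Within leaves, divide each targeting/scrambled signal ratio by its dead-TET1 counterpart. Values below one indicate that methylation promotes activity, and values above one indicate repression.

Support for this precaution is limited and comes from Nicotiana benthamiana, so verify starting and edited methylation by bisulfite sequencing. Unmethylated elements still need a methyltransferase. For saturated elements, test addition in methylation-free Saccharomyces cerevisiae, where negatives remain inconclusive.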